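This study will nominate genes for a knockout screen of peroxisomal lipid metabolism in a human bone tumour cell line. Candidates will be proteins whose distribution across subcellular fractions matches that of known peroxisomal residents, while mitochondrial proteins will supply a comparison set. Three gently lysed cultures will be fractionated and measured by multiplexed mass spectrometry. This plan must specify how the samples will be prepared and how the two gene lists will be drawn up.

A profile identifies an organelle only as well as the fractionation separates it from others, and the best method depends on the pair. In gently lysed osteosarcoma cells, finely stepped differential centrifugation separates peroxisomes from mitochondria better than 8–18% iodixanol, although the gradient distinguishes them and resolves more overall. Because laboratories' results differ, with pelleting plus denser iodixanol performing well in mouse liver, we will pilot our choice.

After clearing at 200 × g, we will collect nine pellets at increasing force to 120,000 × g and the supernatant. Blots will cover both organelles, endoplasmic reticulum, lysosomes and endosomes. Endosomal proteins share the peroxisomal pelleting profile in another human line and could contaminate our list.

Each replicate will fill one multiplex, with profiles normalised to unit sum. We will inspect later principal components and calculate mean between-set over mean within-set marker distance on full profiles, reading ratios near one as poor separation.

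Genes will be nominated only if both organelles separate reproducibly from each other and those three compartments. Otherwise, we will pilot pelleting followed by denser iodixanol before ordering guides.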